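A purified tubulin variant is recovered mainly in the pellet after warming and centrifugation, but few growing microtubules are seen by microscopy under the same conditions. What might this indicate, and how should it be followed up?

The variant is most likely aggregating, since pelleting alone doesn't demonstrate microtubule assembly. It could also be forming rings, sheets or many very short microtubules that deplete free tubulin. I'd run these checks alongside wild type:

1. Preclear cold (100,000 × g, 10 minutes), then repeat the warm spin with GTP or GDP. Pelleting with GDP suggests aggregates or curved oligomers.
2. Resuspend the warm pellet on ice for 20 minutes and respin. Ordinary microtubules dissolve, whereas aggregates and hyperstable polymers remain.
3. Examine the warm, unspun reaction by negative-stain EM, which is the most decisive test.

For aggregates, gel-filter fresh protein and try a lower temperature. For short microtubules, grow from seeds in a dilution series extending well below wild type's range to limit spontaneous nucleation. If no concentration works, a 1:1 blend with wild type may give measurable growth. Rings or spirals may be a real phenotype, so test whether they persist when mixed with wild type.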